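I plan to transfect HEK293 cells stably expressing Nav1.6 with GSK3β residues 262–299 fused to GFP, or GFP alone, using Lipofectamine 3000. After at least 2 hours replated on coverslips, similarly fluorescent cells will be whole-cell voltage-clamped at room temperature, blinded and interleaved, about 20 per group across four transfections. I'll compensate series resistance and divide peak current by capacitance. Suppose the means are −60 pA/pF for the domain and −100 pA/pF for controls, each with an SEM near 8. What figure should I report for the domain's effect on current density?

GFP is much larger than this 38-residue domain, but both groups express it at similar levels, so its own effect on current is shared. Steric hindrance would tend to weaken the domain's action, and is an unlikely source of a reduction this large. Blinding, interleaving and series resistance compensation also support a direct comparison.

The difference is 40 pA/pF, with a standard error of √(8² + 8²), or about 11, treating cells as independent. Report that the GFP-tagged domain reduced peak inward Nav1.6 current density by about 40% relative to GFP alone, from −100 to −60 pA/pF, with an approximate 95% confidence interval for the reduction of 17–63 pA/pF.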